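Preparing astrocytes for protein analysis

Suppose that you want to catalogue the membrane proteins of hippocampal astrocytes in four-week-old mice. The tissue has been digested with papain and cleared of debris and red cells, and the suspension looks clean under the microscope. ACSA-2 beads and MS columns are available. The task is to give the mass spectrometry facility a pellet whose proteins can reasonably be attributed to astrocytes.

Remove O4-positive cells before selecting astrocytes. Oligodendrocyte-lineage cells survive debris removal and can be captured by ACSA-2 beads, probably because some express the target antigen, ATP1B2. In forebrain of this age, direct selection may yield only about 60% astrocytes, with oligodendroglia making up a third of the pellet. An extra column helps little because bead-bound contaminants stick again. Prior depletion can bring purity to roughly 85%.

The following amounts are typical for up to ten million cells and should be checked against the datasheets. Use cold PBS containing 0.5% BSA, incubate at 2–8°C, and centrifuge at 300 × g for 10 minutes.

1. Block Fc receptors for 10 minutes.
2. Incubate with the recommended dose of anti-O4 beads for 15 minutes. Wash, centrifuge and resuspend in 500 µL.
3. Apply to a rinsed MS column in the magnet, followed by three 500 µL washes. **Collect everything that passes through, because it contains the astrocytes.** Complete this separation before introducing ACSA-2 beads.
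4. Pellet the collected cells and incubate for 15 minutes with 10 µL ACSA-2 beads in 100 µL total. Wash, centrifuge and resuspend in 500 µL.
5. Apply to a fresh column, wash three times, and elute in 1 mL away from the magnet. Repeat on another column.
6. Set aside a sample for cytometry. Rinse the remainder in protein-free PBS to remove BSA, then pellet it for lysis.

These purity estimates rest on limited evidence, and hippocampus needs its own pilot. Process halves of one suspension with and without depletion, stain for ACSA-2, O4 and viability, and use the yield to decide how many animals to pool. If O4-positive cells substantially exceed 5–10% of live singlets, titrate the beads or deplete again. Myelin and microglial proteins in the final catalogue remain possible carry-over until localized in tissue.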